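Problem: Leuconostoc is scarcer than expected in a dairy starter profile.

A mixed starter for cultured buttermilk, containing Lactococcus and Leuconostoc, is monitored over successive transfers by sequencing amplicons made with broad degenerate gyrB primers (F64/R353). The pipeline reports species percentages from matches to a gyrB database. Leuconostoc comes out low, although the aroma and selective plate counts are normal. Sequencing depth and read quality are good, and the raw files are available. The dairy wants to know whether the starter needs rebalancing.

Reanalyse the raw reads with both gyrB and parE in the database, and sum the two for each species before altering the starter.

The likely cause is that the pipeline throws away most Leuconostoc reads. In Firmicutes these primers also amplify the paralogue parE, and in Leuconostocaceae it accounts for something like 60–90% of the product. Counting gyrB alone leaves between a tenth and two-fifths of the signal. Deeper sequencing will not change that fraction.

1. Gather the two genes from several genomes of each starter species, including Lactococcus. Trim them to the amplicon and name each entry by species and gene.
2. Search all reads, including those previously rejected, against the combined set. Base the acceptance limits on how far references differ within and between species. A 98% limit can lose true members, as gyrB identity within a species may drop to 94–95%.
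3. Recalculate each proportion as that species' reads from both genes divided by every gyrB and parE read in the sample. Resist dividing by two, because adding parE restores lost signal and does not typically cause overestimation.
4. Work out parE / (gyrB + parE) for each species at each transfer. A high, steady Leuconostoc fraction supports the diagnosis. An erratic one points to few reads or faulty assignments. Measure the Lactococcus fraction as well, without assuming it is the same.
5. When tracking lineages through transfers, treat the genes separately so that one strain is not counted twice.
6. Verify the result with a mock community and with genus-level 16S or species-specific qPCR on selected transfers. For qPCR, multiply proportions by total load, regress against the qPCR values on log scales, and examine residuals species by species.

Some shortfall may persist. Summed counts are semiquantitative, and they can still show too much Lactococcus and severalfold too little Leuconostoc relative to 16S. Rebalance the starter only if an independent measurement agrees.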